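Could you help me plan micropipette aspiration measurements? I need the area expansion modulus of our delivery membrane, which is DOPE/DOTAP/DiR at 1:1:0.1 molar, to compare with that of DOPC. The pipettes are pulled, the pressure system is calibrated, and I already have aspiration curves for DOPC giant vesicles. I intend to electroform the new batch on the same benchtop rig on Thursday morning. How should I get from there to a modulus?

Giant vesicles grow from separable bilayers, and with about 5 mol% DiR your mixture can develop connections between its bilayers by 20 °C. That is probably why benchtop swelling would leave you nothing to aspirate, even with plasma cleaning and extra voltage. Grow this batch at 3 ± 1 °C.

1. Dry about 15 µL of 1 mg/mL chloroform stock on nitrogen-plasma-cleaned ITO for 15 minutes under vacuum.
2. Swell for three hours in 150 mM sucrose across a 1 mm gap, confirming that the chamber stays cold. Before Thursday, use cold runs to work upward from your DOPC amplitude, checking that the vesicles remain large enough for your pipettes.
3. Treat the glass with 1 mg/mL avidin for 10 minutes and rinse. Allow 30 minutes of settling in osmotically matched glucose at 20 °C.
4. Aspirate sedimented vesicles, including those without visible flicker. Fit tension against fractional area increase at high tension, taking the slope as the apparent modulus.

Formed vesicles can be observed at room temperature, so measure both compositions there and report their different growth conditions.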